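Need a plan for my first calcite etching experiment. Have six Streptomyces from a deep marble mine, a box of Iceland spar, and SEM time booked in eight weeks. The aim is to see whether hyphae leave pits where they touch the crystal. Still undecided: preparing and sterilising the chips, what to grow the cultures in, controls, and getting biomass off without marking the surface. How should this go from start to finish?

I'd grow the strains across freshly cleaved chips on lean agar, where contact effects are easier to distinguish than in broth. Use week one for preparation and cleaning trials, harvest after two and five weeks of growth, and keep the last fortnight for sample preparation.

Cleave about 200 chips, roughly 5 mm across, with a razor blade and a light tap. Leave them unpolished, handle the edges only and photograph each test face. Rinse in absolute ethanol and bake at 160°C for two hours, since autoclave condensate can etch calcite.

Use two media, since glucose can suppress or promote carbonate dissolution by cave Streptomyces depending on the base, and your mine strains may behave similarly. One is sugar-free minimal agar (0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O and 0.01 g FeSO₄·7H₂O per litre). The other is tenth-strength ISP2, which supplies some sugar. Make both with 2% agar at pH 7.5 to 8, adding 2 g/l powdered calcium carbonate so the medium itself is less corrosive. Spread spores, then push chips in at 45 degrees so hyphae climb the face. Incubate in loose bags at 25 to 28°C. Allow five chips per strain per medium per harvest, three for cleaning and two for viewing intact. If growth is poor on both after ten days, restart the ISP2 set on quarter-strength medium.

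For controls, include untouched chips, cleaned-only chips and chips from each uninoculated agar. For each strain, also separate chips from the culture with a 0.1 µm membrane, which passes acids but should block hyphae.

Photograph the hyphae in place before cleaning, using a corner as a landmark. Soak in roughly 2% sodium hypochlorite for 30 to 60 minutes, rinse briefly in calcite-saturated water, then ethanol, and air dry. Stir the bleach and rinse water separately with crushed calcite overnight and filter them, because even pure water etches. Avoid acids, EDTA, phosphate buffers, brushing and sonication. If residue remains, repeat the bleach.

Simply air dry the intact chips, as collapsed hyphae still show their positions. Coat everything with 5 to 10 nm of gold/palladium and image at 3 to 5 kV. The convincing result is pitting that follows your photographed hyphae and is absent from controls. Similar pitting behind the membrane points to diffusible metabolites.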